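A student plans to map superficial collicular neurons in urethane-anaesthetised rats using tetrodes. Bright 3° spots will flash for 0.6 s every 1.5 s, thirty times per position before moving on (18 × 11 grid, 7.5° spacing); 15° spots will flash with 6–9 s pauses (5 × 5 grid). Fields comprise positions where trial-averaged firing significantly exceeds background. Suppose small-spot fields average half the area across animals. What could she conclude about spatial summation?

My first thought is that larger spots might recruit weak field edges by summing input, but I need to check what else differs between these maps.

The timing stands out. Each small spot returns to the same place thirty times with only 0.9 s of darkness between flashes, whereas large spots allow 6–9 s of recovery. Superficial collicular neurons habituate strongly to repeated local stimulation at around this rate, and I wouldn't expect urethane to prevent that. The first few flashes may work well, but the average will be dominated by later, weaker responses, pushing the field edges below significance. Could that halve the area? It needs only about a 30% reduction in diameter, which seems quite plausible for a field with weak flanks. Because the bias is built into the protocol, it would recur in every animal.

Then I consider geometry. A large spot can overlap a field while its centre lies well outside it. If any overlap evokes a response, a field of diameter D maps as roughly D + 3° with small spots and D + 15° with large ones. For a 25° field, that gives 28° against 40°, almost exactly half the area, without any need to sum weak inputs. Requiring more overlap would reduce the effect, but it remains comparable to the proposed result.

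I would therefore conclude only that the two protocols yield different mapped areas. They don't establish spatial summation, since habituation and spot overlap both predict smaller fields with small spots. She should interleave sizes and positions on a common grid, with equal trial counts and the same long recovery time, and account for each spot's footprint. Comparing early and late flashes would reveal habituation in any existing data. To test summation directly, I would centre spots of increasing diameter on each field and measure firing at matched intervals.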